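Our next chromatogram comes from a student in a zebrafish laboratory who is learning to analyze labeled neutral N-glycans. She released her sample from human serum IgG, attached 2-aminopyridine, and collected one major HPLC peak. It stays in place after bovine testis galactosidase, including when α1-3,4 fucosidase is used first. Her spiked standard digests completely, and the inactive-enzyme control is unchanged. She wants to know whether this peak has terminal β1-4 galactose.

An unshifted peak can conceal terminal galactose when that galactose is attached β1-4 to another galactose. This happens in zebrafish egg glycans, where the cap resists the bovine enzyme and also keeps fucosidase from acting. But look at the source of her sample. Human IgG glycans do not carry that cap. Their terminal galactose sits on GlcNAc, which is precisely the linkage her working standard tests. The usual reading therefore holds, and no additional structural work is needed. She should score terminal β1-4 galactose as absent from this peak.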